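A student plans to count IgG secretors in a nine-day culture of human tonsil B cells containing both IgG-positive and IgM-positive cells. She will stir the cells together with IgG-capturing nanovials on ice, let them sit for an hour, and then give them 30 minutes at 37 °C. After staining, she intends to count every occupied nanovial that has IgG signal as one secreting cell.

**Why would her count be misleading?**
Despite the ice, nanovials carrying IgM-positive cells gain IgG signal in such cultures, probably from IgG that other cells shed into the common liquid.

**What should she change?**
She should bring the cell suspension to 25 µg/mL soluble anti-IgG before introducing nanovials, load without washing, and rinse the blocker out ahead of warming so it cannot compete for secreted IgG.

**Will non-secretors then read zero?**
No, blocking only lessens their signal. She should count cells that stand out above her sample's IgM-positive population.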